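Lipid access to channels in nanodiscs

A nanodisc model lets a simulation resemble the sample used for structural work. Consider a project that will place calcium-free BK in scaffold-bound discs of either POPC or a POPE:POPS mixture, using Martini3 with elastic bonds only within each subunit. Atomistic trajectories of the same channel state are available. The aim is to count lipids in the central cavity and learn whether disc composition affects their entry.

Begin by comparing cavity water and lipid with the atomistic trajectories, allowing about four waters or lipid heavy atoms per bead. Calcium-free Aplysia BK with intersubunit elastic bonds stays wet in Martini3 bilayers, although it usually dewets atomistically. Excluding its water sharply increases lipid entry and practically removes the difference between membranes. A disc with another network needs checking, because simple solvation could likewise give a difference confined to the wet pore.

Where both resolutions stay wet, the normal setup suffices. Where only the atomistic cavity empties, the best available option is a dry counterpart for every disc. Delete the cavity water and repel water beads from a sphere centred on a ring of pore-lining backbone beads. Start at a radius of 1.1 nm, adjusting radius and stiffness until only the cavity is dry. The sphere will not follow a drifting disc, so restrain the channel backbone equally in both versions and check alignment.

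Sample tens of microseconds per condition with independent replicas. Since an imposed void may draw in any lipid, report the wet and dry composition effects separately.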